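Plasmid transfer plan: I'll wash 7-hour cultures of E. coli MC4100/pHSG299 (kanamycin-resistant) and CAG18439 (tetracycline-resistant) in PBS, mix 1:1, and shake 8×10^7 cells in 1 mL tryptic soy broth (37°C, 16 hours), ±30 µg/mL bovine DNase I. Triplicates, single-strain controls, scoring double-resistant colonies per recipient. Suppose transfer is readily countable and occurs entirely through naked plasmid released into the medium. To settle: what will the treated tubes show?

The outcome depends on whether DNase cuts released plasmid before a recipient takes it up. Your dose is about 1 µM, or roughly 60 Kunitz units per mL for a typical preparation, enough to digest several micrograms of DNA per minute in a good buffer. Even if the culture reaches a few billion cells and several percent lyse, they will release only around a microgram of total DNA over many hours.

Broth could weaken the enzyme, since DNase I needs magnesium and calcium, and tryptic soy broth supplies only modest amounts alongside salt and phosphate. However, it contains no strong added chelator, and even a hundredfold loss of activity would leave digestion capacity well above the DNA supply. Inactivation also takes much less than complete digestion, because one double-strand break makes a plasmid transform E. coli very poorly. These K-12 strains secrete little protease, so near-total destruction of the enzyme overnight is unlikely.

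Plasmid released right beside a recipient might occasionally enter before being cut. To preserve the full transfer frequency, though, most uptake would have to happen that way, which is unlikely for naked DNA passing through shaken medium.

The treated tubes should therefore show far fewer double-resistant colonies per recipient than the untreated tubes, roughly tenfold fewer or better and possibly down to the detection limit, with recipient growth essentially unchanged. A few surviving colonies would still be compatible with transfer entirely through naked DNA.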